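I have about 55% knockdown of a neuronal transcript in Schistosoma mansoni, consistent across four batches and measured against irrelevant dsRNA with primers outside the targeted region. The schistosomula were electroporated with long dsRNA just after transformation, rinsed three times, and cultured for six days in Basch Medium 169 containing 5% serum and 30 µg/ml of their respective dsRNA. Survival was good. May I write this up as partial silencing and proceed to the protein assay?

You may. Rinsing causes trouble when it ends exposure, because fresh schistosomula take in long dsRNA mainly by soaking, probably through the gut. A pulse alone barely lowers gut transcripts and roughly halves tegument ones, whereas soaking removes three quarters or more of both. Your culture medium supplied a full dose after the rinses, so exposure continued, and 55% is ordinary for other tissues.

Report the mean with its confidence interval and measure the protein. Laboratories report mixed results on delivery, so let that assay check silencing in your hands.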